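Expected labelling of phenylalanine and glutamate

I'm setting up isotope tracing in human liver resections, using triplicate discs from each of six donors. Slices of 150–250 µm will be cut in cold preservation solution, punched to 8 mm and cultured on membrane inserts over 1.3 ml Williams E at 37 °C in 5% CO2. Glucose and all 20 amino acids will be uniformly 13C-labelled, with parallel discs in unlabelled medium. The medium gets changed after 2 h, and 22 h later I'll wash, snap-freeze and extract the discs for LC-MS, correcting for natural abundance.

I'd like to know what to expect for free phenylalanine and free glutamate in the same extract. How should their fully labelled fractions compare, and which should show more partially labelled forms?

Phenylalanine is essential, so the slices cannot build its carbon skeleton. The free pool comes from fully labelled medium and from protein breakdown, which releases mostly unlabelled molecules. Exchange with the medium is fast relative to 24 hours. Could proteolysis or carry-over from the tissue swamp the tracer? The medium change removes much of the initial pool, and 1.3 ml is roughly a hundred times the volume of a disc. Continuing proteolysis will hold enrichment below that of the medium, but it adds M+0 and does not create intermediate forms.

Glutamate can become M+5 through direct uptake or from labelled glutamine, proline and other amino acids. However, its large intracellular pool exchanges rapidly with 2-oxoglutarate through transaminases and glutamate dehydrogenase. In the TCA cycle, labelled carbon mixes with unlabelled carbon from fatty acids, glycogen, protein breakdown and fixed CO2. Labelling the glucose and every amino acid does not remove those sources, so glutamate is continually rebuilt with mixtures of 12C and 13C.

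Expect phenylalanine to have the higher fully labelled fraction, probably a clear majority as M+9, with nearly all the remainder M+0 and a little M+8 from tracer impurity. Glutamate should have a lower fully labelled (M+5) fraction and far more partially labelled forms, spread across M+1 to M+4. The exact percentages will vary among donors, but that ordering should be consistent.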